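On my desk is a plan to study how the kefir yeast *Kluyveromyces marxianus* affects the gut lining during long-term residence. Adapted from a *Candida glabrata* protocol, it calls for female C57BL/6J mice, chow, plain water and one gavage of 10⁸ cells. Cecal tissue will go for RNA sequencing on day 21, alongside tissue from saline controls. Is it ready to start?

Nothing here confirms that what goes in stays in. A microbe arriving in a populated habitat may simply pass through, and a schedule that suits one species says little about another. If the kefir yeast leaves in the first week, I'll be sequencing tissue that hasn't met it for a fortnight, and could mistake that for a lack of response to residence.

I don't know that it will leave, but even the source method is uncertain. *C. glabrata* can persist without antibiotics for 21 days, near 10³ CFU/g in the cecum, in one facility, yet disappear within 2–6 days elsewhere. The cause of the disagreement is unknown.

I'll hold the sequencing and try our yeast in several untreated cages first. Using agar confirmed to recover it, I'll plate weighed stool through the three weeks and the cecum at the end, including undiluted samples, and calculate what one colony represents. We can start if counts settle to a plateau, most mice are positive on day 21, and separately housed controls are negative. If a viable inoculum disappears despite sensitive plating, the single-dose design has to change.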